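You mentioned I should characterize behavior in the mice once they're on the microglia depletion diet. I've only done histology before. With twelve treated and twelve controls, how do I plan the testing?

I'd run a short battery over about two weeks, from least to most stressful, with one primary outcome chosen beforehand. Twelve per group will only reliably detect large effects, around 1.2 standard deviations. Healthy adult mice often behave nearly normally without microglia, so similar groups wouldn't mean the experiment failed.

Assuming you're using PLX5622 at the usual 1,200 mg/kg of chow, start testing after three weeks and continue the diet until perfusion, because microglia begin returning within days. Give controls the same base diet and weigh everyone twice weekly. Since diet is assigned by cage, use at least four cages per group, balanced for sex and age. Check that your animal protocol covers each test.

During the week before testing, handle each mouse for a couple of minutes daily, using a tunnel or cupped hands. Then run a five-minute elevated plus maze for anxiety, a ten-minute open field for activity, and an eight-minute Y-maze for working memory, with a day between tests. Follow with the rotarod, accelerating from 4 to 40 rpm over five minutes, for three trials daily on three days. If memory is your main question, finish with contextual fear conditioning, or use object location before the rotarod if you want to avoid shocks affecting your histology.

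Test at the same time each day, after 30 to 60 minutes of acclimation to the room. Have someone code the cages, alternate the groups, keep the lighting constant, and clean the apparatus with 70% ethanol, letting it dry between mice. Film everything, and rehearse with a few spare mice first, since the plus maze in particular can't simply be repeated.

Account for cage in the analysis, and look at locomotion first, because a sluggish mouse can appear anxious or forgetful. Finally, confirm depletion in every animal with Iba1 staining, expecting about 90% loss or more.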